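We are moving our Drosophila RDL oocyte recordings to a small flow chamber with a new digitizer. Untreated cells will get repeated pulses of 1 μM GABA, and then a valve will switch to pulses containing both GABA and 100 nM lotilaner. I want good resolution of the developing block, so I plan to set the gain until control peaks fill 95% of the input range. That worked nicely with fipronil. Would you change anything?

Lower the gain until control peaks fill about half the range. Fipronil inhibits from the first pulse, but an allosteric antagonist can initially potentiate. When lotilaner reaches unexposed receptors alongside low GABA, expect a first peak around 130% of control, with subsequent peaks around 70%. Your setting would clip that first response, making it look almost unchanged, just as simple slow binding would predict.

Normalize each pulse separately to the last control. The overshoot varies and rests on limited evidence, so check the first trace for clipping and use a fresh cell for any repeat.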